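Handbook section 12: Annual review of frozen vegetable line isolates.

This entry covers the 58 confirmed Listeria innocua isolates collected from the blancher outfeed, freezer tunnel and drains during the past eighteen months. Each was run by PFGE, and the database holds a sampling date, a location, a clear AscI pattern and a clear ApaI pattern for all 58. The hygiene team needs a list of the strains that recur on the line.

Every isolate has a readable pattern from both enzymes. Requiring two profiles hides residents when a clone resists ApaI, but here it excludes nothing, so follow the ordinary procedure.

1. Assign pulsotypes from the combined AscI and ApaI patterns, because the second enzyme can separate isolates that the first groups together.
2. List types recurring over at least six months, because a preset threshold keeps calls consistent.
3. Report their dates and locations, because the team must consider reintroduction as well as survival on the line.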